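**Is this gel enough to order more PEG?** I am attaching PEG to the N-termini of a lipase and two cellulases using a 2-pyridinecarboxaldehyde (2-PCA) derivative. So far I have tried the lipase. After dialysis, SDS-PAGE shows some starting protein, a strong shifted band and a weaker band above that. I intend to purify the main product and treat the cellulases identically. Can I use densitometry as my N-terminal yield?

**Best answer:** A gel shift suggests how many chains are attached, but cannot tell you where. If your upper band carries two, a second site is reacting, and the main band may include enzyme modified only there. Purifying by size will not fix that. Despite their mechanism, 2-PCAs can form durable adducts outside both the terminus and lysines.

Nor will the lipase predict the cellulases. Run a small panel on every enzyme, including different 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that oxazolines also attack lysines. Short glycol versions make intact mass analysis easier. Compare spectra on either side of a day's cold dialysis. Where extra labels remain, either drop that reagent or locate the single label by peptide mapping with tandem mass spectrometry.

Next, keep promising conjugates at storage and working temperatures for up to a week, dialyzing so that released reagent cannot reattach. Losses can be negligible or exceed half within days. Pick each enzyme's reagent by the correctly positioned single label that remains. Experience mostly covers short chains on a few proteins, so confirm with your full-size PEG.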